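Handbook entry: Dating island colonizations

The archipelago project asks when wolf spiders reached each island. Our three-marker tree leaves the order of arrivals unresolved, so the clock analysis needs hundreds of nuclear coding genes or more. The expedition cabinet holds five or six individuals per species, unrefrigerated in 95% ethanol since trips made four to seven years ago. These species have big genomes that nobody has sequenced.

Start with RNA from the cabinet specimens. Writing it off could forfeit thousands of shared genes, whereas genomic reads would mostly miss exons, baits would restrict the loci, and another expedition would cost a season.

1. Test a few animals first, the oldest among them, because nobody knows how often extractions fail. Save others as vouchers.
2. Blot each spider, pulverize it whole over liquid nitrogen, and extract in 900 µl TRIzol, with 8 µl glycogen to aid precipitation.
3. Rank extracts by Bioanalyzer size distribution, as naturally split 28S rRNA makes integrity scores misleading.
4. Amplify cDNA to compensate for low input, and sequence Nextera XT libraries with 250 bp paired reads.
5. Assemble in Trinity, which needs only overlapping pieces, and discard prey and microbial sequences. BUSCO recovery may approach 90%, but check how much is fragmented.
6. Identify orthologs and date the tree using alignments of at least 200 amino acids with no more than 50% missing data, since sparse alignments carry little signal.

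Reserve DNA methods and new collecting for species that keep failing.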